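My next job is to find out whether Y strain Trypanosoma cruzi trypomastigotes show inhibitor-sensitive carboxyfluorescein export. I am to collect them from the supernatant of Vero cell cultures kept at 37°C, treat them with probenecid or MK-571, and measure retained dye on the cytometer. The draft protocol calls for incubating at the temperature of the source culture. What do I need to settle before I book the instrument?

I pause at the instruction to match the culture temperature, because it serves epimastigotes badly. They grow at 27°C, where probenecid pushes so few Y strain cells into the retaining gate that export is easily missed, and the remedy is to assay them at 37°C. But my parasites will come out of mammalian cultures that are already at 37°C. Matching their conditions is the sensible choice, and 27°C has no bearing on my question.

That leaves the ordinary preparations. I will separate the trypomastigotes from host cell debris and suspend them in warm, glucose-containing RPMI. They will get 30 minutes with 5 µM carboxyfluorescein diacetate, followed by 30 minutes in fresh medium without it. One set will have 7.5 mM probenecid throughout, another will have 200 µM MK-571, and solvent controls will define the gate. Because I am borrowing these doses from epimastigote work, I will add a viability dye to each condition.

I will keep the draft's temperature instruction and book the cytometer for a run at 37°C.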